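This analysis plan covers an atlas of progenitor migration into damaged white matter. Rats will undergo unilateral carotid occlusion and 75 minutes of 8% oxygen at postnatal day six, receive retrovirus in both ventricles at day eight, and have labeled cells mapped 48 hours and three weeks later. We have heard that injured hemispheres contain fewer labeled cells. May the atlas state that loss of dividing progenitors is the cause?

The atlas may call it the likeliest cause, allowing that death after infection or reduced viral access could contribute. The deficit itself can be stated outright: it appears by 48 hours and is present weeks later. Sparse labeling therefore cannot by itself demonstrate failed migration.

We will calculate R, injured over contralateral labeled counts, at both times, and initially try mapping 1/R times as much injured tissue, using the endpoint value. Every region will show counts per matched section beside percentages. The legend will read, "Reduced labeling most likely reflects a smaller pool of dividing progenitors."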